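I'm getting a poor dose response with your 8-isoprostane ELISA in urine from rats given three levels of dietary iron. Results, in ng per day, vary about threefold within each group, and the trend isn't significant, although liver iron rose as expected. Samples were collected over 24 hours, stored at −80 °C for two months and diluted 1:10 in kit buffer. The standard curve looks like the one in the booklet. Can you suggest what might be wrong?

The likeliest problem is interference from the urine, which dilution alone often doesn't remove and a standard curve in buffer won't reveal. Run a few samples at 1:5, 1:10, 1:20 and 1:40, and spike some with standard. Corrected concentrations should agree within about 20%, with recovery of 80 to 120%. If they don't, purify by affinity or C18 extraction, checking recovery, and keep readings within 20 to 80% B/B0.

Next, consider the collection. Incomplete urine recovery adds scatter to daily output, so see whether normalizing to creatinine tightens the groups. Spilled iron-rich feed or feces could also generate isoprostanes in the collector. Next time, collect chilled, keep food out, centrifuge promptly and freeze with 0.005% BHT. Two months at −80 °C is unlikely to be the cause.

If those checks pass, the effect may simply be small. A threefold spread between rats is plausible, and liver iron can rise without much change in whole-body lipid peroxidation. Plot each result against that animal's liver iron, then consider measuring liver F2-isoprostanes or sending a subset of urines for LC-MS/MS, which is more specific.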